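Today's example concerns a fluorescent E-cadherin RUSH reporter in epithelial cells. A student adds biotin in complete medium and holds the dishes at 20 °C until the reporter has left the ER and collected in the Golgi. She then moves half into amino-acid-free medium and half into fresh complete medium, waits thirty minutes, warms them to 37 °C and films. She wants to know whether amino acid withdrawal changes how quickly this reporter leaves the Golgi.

When you hear starvation and RUSH together, ask what the clock includes. If you starve cells first and time Golgi arrival from biotin addition, it includes biotin uptake and unhooking. Starvation might slow either, and every RUSH cargo would inherit the delay. A claim about general ER export would then need another release mechanism and an endogenous cargo.

Now look at her order of operations. The reporter was already unhooked and in the Golgi before any cell was starved. The treatment cannot have altered a release that had finished. She can simply compare the two sets of movies, and here is how.

First, she sets time zero at warming, having made sure that both groups warm at the same rate. She uses frames taken about a minute apart, with identical exposure, until the signal levels off.

Second, she outlines the Golgi in each frame with a separate marker. Starvation can fragment the organelle, and a fragment that drifts outside a fixed outline would look like departing cargo.

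Third, she subtracts background, corrects for bleaching, and divides each cell's Golgi intensity by its starting value.

Fourth, she fits the decline to P + (1 − P)exp(−kt), where P is the fraction remaining at the plateau. The half-time is ln(2)/k. If the residuals reveal a pause after warming, she adds a lag term and reports that too.

Fifth, she replicates. About twenty cells per condition and three independent experiments make a sensible start. She calculates a starved-to-fed half-time ratio for each experiment and builds the confidence interval from those ratios.

A ratio convincingly above one means that amino acid withdrawal slows this reporter's departure from the Golgi. That answers her question, and the single reporter is enough for it.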